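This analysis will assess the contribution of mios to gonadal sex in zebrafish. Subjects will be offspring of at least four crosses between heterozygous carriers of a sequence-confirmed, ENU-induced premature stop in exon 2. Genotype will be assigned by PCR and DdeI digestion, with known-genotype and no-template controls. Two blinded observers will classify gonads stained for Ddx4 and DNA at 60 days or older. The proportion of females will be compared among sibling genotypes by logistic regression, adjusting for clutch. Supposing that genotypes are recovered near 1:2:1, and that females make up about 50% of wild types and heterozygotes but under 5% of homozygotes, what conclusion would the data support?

A shortage of homozygous females could mean either that prospective females became males or that they died. These explanations predict different counts. Among 400 offspring, roughly 100 would be homozygous, and about 50 of those would otherwise be female. Their death would leave a ratio near 1:2:0.5, with homozygotes making up about 14% of survivors instead of 25%. Recovery near 1:2:1 leaves too few missing fish for selective death to explain the result.

Timing also deserves consideration. Zebrafish pass through a juvenile stage with early oocytes, and the gonad commits to ovary or testis at roughly 20 to 45 days. Mutants would need to lag by some weeks for immature ovaries to remain unresolved at 60 days. Even then, Ddx4 and DNA staining distinguish oocytes from spermatogenic cysts and from gonads lacking germ cells, so an immature or empty gonad is unlikely to be mistaken for a differentiated testis.

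Finally, ENU produces other mutations. Unlinked ones assort independently of mios and cannot generate a tenfold difference among sibling genotypes across several clutches. A linked recessive mutation would have to lie within roughly 5 cM to keep females below 5%, and would itself have to abolish female development. That is much less likely than an effect of the confirmed early stop, although a second allele or rescue would formally exclude it.

The data would support the conclusion that zygotic mios is required for normal female development, with its loss acting recessively to direct nearly all fish toward male development. One functional copy is sufficient for a normal sex ratio. Because a zebrafish ovary depends on developing oocytes, failed oocyte progression followed by testis formation is a plausible mechanism. Distinguishing failure to initiate an ovary from failure to maintain one would require examining younger gonads.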